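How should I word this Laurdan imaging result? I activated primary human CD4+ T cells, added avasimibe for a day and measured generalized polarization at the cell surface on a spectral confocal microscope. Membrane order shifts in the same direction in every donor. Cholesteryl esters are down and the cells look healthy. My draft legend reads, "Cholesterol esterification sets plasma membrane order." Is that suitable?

Your only perturbation is avasimibe, which in these cells also suppresses glucosylceramide synthase (GCS). Sphingolipids affect packing, and Laurdan cannot tell you which lipid changed.

Measure plasma membrane ceramide and hexosylceramide alongside esters and free cholesterol. For each donor, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio. Values consistently below one suggest reduced GCS activity, even if ceramide stays flat. Follow up by assaying NBD-C6-ceramide conversion in lysates.

Most importantly, image vehicle, avasimibe, pactimibe and eliglustat groups together, matching the two SOAT inhibitors for ester depletion at non-toxic doses. If only eliglustat, a selective GCS inhibitor, copies the shift, favour GCS. If only pactimibe does, with sphingolipids unchanged, your legend is supported. If both do, both pathways may contribute. D-PDMP cannot replace eliglustat, because it has off-target effects of its own.

The evidence for this side effect is limited and does not cover membrane order, so your controls must decide. Meanwhile, write "Avasimibe alters membrane order" and mention reduced GCS activity as a possible cause.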